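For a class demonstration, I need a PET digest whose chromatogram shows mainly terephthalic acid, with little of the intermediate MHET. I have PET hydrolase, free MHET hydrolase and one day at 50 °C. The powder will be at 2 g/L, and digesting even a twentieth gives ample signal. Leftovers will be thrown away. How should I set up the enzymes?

A short run with an auxiliary enzyme raises a question of timing, because interference can start at once while relief from an accumulating inhibitor comes later. Free MHET hydrolase can reduce PET conversion at 24 hours even in small amounts, with an intermediate dose paying off only around 48. Findings vary between labs, so anyone seeking maximum conversion should check a time course against PET hydrolase alone.

You, however, need only a small fraction digested, and your result is the proportion between two peaks. The helper shifts that proportion your way even when it slows the attack on the plastic. Add both enzymes at the start, incubate for the day, then filter and inject.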